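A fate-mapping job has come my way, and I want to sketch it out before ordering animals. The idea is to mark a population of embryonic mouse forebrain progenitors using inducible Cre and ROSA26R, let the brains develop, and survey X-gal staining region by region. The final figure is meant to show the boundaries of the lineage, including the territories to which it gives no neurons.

The words "gives no neurons" make this a claim about absence, and a region can lack stain while holding cells from my progenitors. Simply outlining the blue areas could make the lineage look too small.

With an effective driver, ROSA26R marks the majority of adult forebrain neurons, so I should sort out induction before blaming the reporter. I'll stagger tamoxifen by a day between litters and establish that recombination is efficient before the relevant neurons are generated.

Other groups disagree about how complete the labeling is, which means checking my own driver and age. I'll double-stain spare sections from several brains for β-gal and a neuronal marker, including empty territory, a known destination and a Cre-negative brain.

The evidence that ROSA26R overlooks neurons is modest, but my figure depends on negatives, so I'll order the Tau neuronal reporter too. It won't show progenitors, so ROSA26R stays. The two crosses will share treatment, age and section planes. I'll add territories that label consistently across litters, and caption the others as having no contribution detected with my driver, schedule and reporters.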